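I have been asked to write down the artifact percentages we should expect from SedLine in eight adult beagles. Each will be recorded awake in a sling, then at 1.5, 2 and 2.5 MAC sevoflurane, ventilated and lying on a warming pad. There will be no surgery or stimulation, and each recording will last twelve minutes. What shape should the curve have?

Two things change along this series: the disturbance dies away, and then so does the signal. A detector of bad data can react to either, possibly because a very faint signal leaves background noise in charge. Its warnings may therefore be common at both ends of a range, for different reasons.

Here the disturbance is movement, and the fading signal is cortical activity. If I predicted a steady decline from movement alone, we would blame any late rise on the electrodes and might throw away our deepest recordings.

The actual shape has to come from experience with this monitor in dogs, which is limited. Heavy suppression sometimes registers as artifact without movement, so I'll predict a lopsided U: roughly a tenth awake, almost none at 1.5 MAC, a third at 2 MAC and half at 2.5 MAC. Individual dogs may be far from those averages, and one with little artifact could still be heavily suppressed. I won't reuse this forecast for isoflurane or propofol, where artifact at peak suppression averages below the awake value for reasons unknown.

Beside the prediction I'll ask that we view raw EEG, suppression ratio and muscle activity before judging depth or deleting anything. If a flagged trace is nearly flat, with little muscle activity and acceptable impedance, we should keep it and check the dose and blood pressure.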